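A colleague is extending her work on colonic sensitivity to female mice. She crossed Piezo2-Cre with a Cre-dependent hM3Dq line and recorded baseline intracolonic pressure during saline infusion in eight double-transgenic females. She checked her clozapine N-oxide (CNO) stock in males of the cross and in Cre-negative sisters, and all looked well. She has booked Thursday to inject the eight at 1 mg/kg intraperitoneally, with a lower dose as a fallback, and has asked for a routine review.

Thursday's injections should not go ahead. Females expressing hM3Dq throughout the Piezo2 lineage can die at this dose. Her checks could not reveal that, because males tolerate it and Cre-negative females lack the receptor. The fallback also fails: anything above roughly 0.01 mg/kg can cause hours of labored breathing, regardless of estrous stage. Intrathecal dosing causes dyspnea too. Lung afferents are the likely, though unproven, cause. She needs to limit which neurons carry the receptor.

1. Obtain Piezo2-Cre mice without the hM3Dq allele, including males as positive controls. Virus cannot make her existing females safe.
2. Dilute about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry into 20 µL of saline, adjusting the amount after pilot labeling.
3. Under anesthesia, with approved analgesia, inject the colonic muscle wall at four sites along a 1 cm segment about 3 cm from the anus. Avoid the lumen and vessels.
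4. Wait two months for expression.
5. Record a baseline and give 2 mg/kg CNO intraperitoneally. Breathing should be spared, but she should watch the first females closely.
6. Record again within one to two hours. That timing comes from transgenic males, so a pilot time course is worthwhile.
7. Verify mCherry in the T13–L2 and L6 ganglia and its absence from L4. Ideally, inspect vagal and upper thoracic ganglia too.
8. Analyze each sex separately and test the sex-by-treatment interaction.

She should be prepared for the males to become hypersensitive while the females do not. With expression confirmed, that may be real biology and is no reason by itself to increase CNO. The evidence comes from one laboratory and cannot exclude a modest female effect, so she should report confidence intervals. If her underlying question is what the channel does in females, deleting Piezo2 with Nav1.8-Cre and measuring baseline sensitivity is a useful next experiment.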